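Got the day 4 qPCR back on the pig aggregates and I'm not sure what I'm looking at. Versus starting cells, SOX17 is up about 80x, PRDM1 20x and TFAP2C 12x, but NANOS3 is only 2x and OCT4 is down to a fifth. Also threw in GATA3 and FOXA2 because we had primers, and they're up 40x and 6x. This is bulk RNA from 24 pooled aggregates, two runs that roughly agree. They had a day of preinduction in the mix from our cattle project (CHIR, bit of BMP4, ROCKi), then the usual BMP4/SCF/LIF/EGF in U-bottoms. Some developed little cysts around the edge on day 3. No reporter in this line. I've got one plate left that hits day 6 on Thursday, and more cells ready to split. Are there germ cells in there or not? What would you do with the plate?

There may be a small minority, but these data don't establish it, and most of the cells are probably somatic. Germ cells should keep OCT4 and strongly induce NANOS3. GATA3 and TFAP2C with cysts suggest amnion-like or trophectoderm-like cells, while SOX17, PRDM1 and FOXA2 could come from some endoderm. A few percent of germ cells could still hide in that average. Check the raw Cts too, since fold changes from a nearly undetectable baseline can mislead.

I'd use the plate for staining, because you need to see which markers share a cell. Fix most of the aggregates on Thursday in 4% PFA for 30 to 60 minutes, cryosection them, and stain for SOX17, OCT4 and TFAP2C together. On neighbouring sections, stain SOX17 with FOXA2, and GATA3 with NANOG. Clusters positive for SOX17, OCT4 and TFAP2C would be good evidence of PGC-like cells, especially if they retain NANOG. SOX17 with FOXA2 indicates endoderm, and GATA3-positive cyst walls without NANOG would fit amnion-like cells. Include starting cells and secondary-only controls, plus fetal pig gonad if available. Keep a few aggregates for RNA and add NANOG, ISL1 and GABRP.

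Use the waiting cells to test the preinduction, which is my main suspect, because BMP4 before cells are competent can favour amnion. Compare the cattle mix with 3 µM CHIR plus 50 to 100 ng/ml Activin A and ROCK inhibitor, without BMP4, for 12 and 24 hours. Aggregate each with your usual BMP4 and with none, keeping the medium otherwise the same, and stain on day 4. If FOXA2 climbs, shorten the preinduction or reduce the Activin.

The no-BMP4 aggregates are a negative control only in the Activin arm. After a CHIR and BMP4 preinduction, further BMP4 can suppress germ cell formation in some lines, so zero could be the cattle mix's best condition. That isn't established in pig, so replicate those wells fully, add a low dose such as 20 ng/ml, and compare triple-positive cells per aggregate.

If Thursday's staining shows real clusters, you have something to optimise, and adding 2.5 µM IWR1 to the aggregates is a reasonable next test to limit somatic differentiation. If neither experiment gives any, I'd look at the maintenance conditions or try another line.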